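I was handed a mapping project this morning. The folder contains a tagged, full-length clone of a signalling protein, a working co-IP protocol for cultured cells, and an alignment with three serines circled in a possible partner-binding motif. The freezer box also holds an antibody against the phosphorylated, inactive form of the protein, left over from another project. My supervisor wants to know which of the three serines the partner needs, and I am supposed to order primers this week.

If I make three mutants and call every missing band a lost contact, I may report a serine as necessary when the partner can bind perfectly well without it. That leftover antibody tells me the protein has an inhibitory site. Any of my substitutions could drive up its phosphorylation, even from far along the chain, and I would see a soluble, well-expressed protein that had stopped binding.

What I really need to know is whether each mutant still fails when that site cannot be phosphorylated. So I will first identify the site, locate it in our isoform, and order primers to turn it into alanine too. My panel becomes wild type, the inhibitory-site mutant, three singles and three doubles, making eight. A triple-serine mutant can wait, as it would also need both backgrounds.

I will precipitate all eight in one session and detect bait, partner and inhibitory phosphorylation. The old antibody must be site-specific, so I expect a blank lane where the site is missing. Should my reading turn up other regulatory sites, I will start with whichever becomes more phosphorylated as binding weakens.

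For quantification, I will divide both partner and phospho signals by precipitated bait. Wild type is the baseline only for the singles. The doubles belong against the inhibitory-site mutant, since releasing the brake might increase binding in every construct.

I should settle my interpretations now. More phosphorylation in the single and recovered binding in the double means the serine probably works through regulation. Partial recovery leaves both explanations open. Failure on both backgrounds fits a contact, provided I can exclude misfolding. Even if all three serines prove dispensable, the rest of the motif could matter.

I also want a second partner to test selectivity, and a separate downstream readout, because activity and binding can diverge. This effect rests on limited, largely qualitative evidence and may not occur in our protein. Four extra constructs will let me find out.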